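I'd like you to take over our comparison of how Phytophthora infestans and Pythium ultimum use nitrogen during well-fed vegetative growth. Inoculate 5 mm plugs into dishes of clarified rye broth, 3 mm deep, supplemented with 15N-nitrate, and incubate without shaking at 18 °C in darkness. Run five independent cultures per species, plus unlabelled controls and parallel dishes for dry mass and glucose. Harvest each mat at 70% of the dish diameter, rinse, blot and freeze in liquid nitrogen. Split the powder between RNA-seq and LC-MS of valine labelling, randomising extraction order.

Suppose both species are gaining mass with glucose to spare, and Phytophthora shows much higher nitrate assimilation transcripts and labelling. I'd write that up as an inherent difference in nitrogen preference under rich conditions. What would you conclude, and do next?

Higher transcripts and heavier valine together would be good evidence that Phytophthora was assimilating more nitrate in those dishes. Calling that an inherent preference also requires both species to have been experiencing similarly rich conditions.

Some alternatives seem weak. The isotope itself should barely affect metabolism, and nitrate left after rinsing cannot masquerade as labelled valine. Prompt rinsing and freezing are unlikely to create a large difference in accumulated label. Still broth can limit oxygen within a mat, although a 3 mm depth moderates that. Amino acids diffuse across that depth in roughly a few hours, so lack of shaking alone should not isolate the mat from its food.

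However, that shallow layer is also a small, unreplenished reservoir, and sideways diffusion from the uncolonised rim takes days or longer. Pythium typically spreads much faster than Phytophthora, so harvesting at 70% of the diameter matches size while allowing very different feeding times. The older Phytophthora mat may have drawn down the amino acids and ammonium beneath it, while Pythium is still advancing through fresh broth. Losing those preferred sources can release repression of nitrate assimilation, raising both transcripts and labelling without any inherent difference in preference. Spare glucose only shows that carbon remains, and continued mass gain is just what a successful switch to nitrate would allow. The two readouts would agree under either explanation.

For now, I would report greater nitrate use by Phytophthora under these culture conditions. Next I would make two additions: run parallel dishes whose labelled broth is gently and frequently replaced, and measure free amino acids and ammonium in liquid from beneath the mats in both regimes. If the difference persists while those sources remain plentiful, your interpretation is well supported. If it shrinks, depletion probably contributed. I am confident that the present checks cannot exclude this risk, though the species may still prove to differ.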